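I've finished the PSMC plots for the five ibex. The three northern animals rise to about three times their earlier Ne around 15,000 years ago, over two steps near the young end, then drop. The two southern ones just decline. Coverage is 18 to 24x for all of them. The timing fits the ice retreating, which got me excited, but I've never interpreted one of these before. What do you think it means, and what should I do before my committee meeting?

The northern rise could be postglacial expansion, but isolation followed by mixing between refugial populations also raises apparent Ne. PSMC is weak that recently and can produce false peaks, so test it first.

Run all five with the usual -p "4+25*2+4+6", plus "2+2+25*2+4+6" and "1+1+1+1+25*2+4+6". Splitting the first window can create false peaks as well as remove them, so keep whichever pattern minimises extreme single-step spikes in each animal. If the rise vanishes or jumps around, treat it as a probable artefact. If the contrast between north and south holds under all three, run 100 bootstraps per animal and rescale with plausible mutation rates and generation times, which can move the date by thousands of years. Check for long runs of homozygosity too, since inbreeding could steepen the southern decline.

Show your committee those plots, with ice retreat as a hypothesis, and propose an admixture test as the next step.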